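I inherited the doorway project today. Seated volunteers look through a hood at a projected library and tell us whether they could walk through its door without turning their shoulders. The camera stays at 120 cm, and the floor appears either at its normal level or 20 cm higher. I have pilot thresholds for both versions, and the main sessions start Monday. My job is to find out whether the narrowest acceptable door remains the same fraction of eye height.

Dividing by 120 and 100 assumes people feel level with the vanishing point. They could be well off it, and their eye level could follow my floor upward, making intact scaling look broken. So I'll finish each session with eight settings of a line to apparent eye level per scene, keeping posture unchanged. Each person's mean screen height above that scene's door base, multiplied by simulated door distance over screen distance, gives their subjective eye height. Evidence for this denominator is limited, so I'll report both ratios and check whether either stays constant.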